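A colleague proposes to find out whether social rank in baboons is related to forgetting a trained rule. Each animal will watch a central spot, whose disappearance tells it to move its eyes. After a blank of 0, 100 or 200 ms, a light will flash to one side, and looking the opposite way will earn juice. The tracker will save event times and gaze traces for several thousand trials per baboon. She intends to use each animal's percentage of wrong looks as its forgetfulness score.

In macaques tested with such blanks, accuracy depends on how long the light has had to act before the eyes move. The earliest looks are guesses, those launched around 100 ms go mostly toward the light, and later ones quickly reach a steady level. If baboons share this pattern, her score will make a hasty animal seem forgetful. Laboratories have obtained differing results, so she needs the baboons' own time course.

She should subtract light onset from the start of each first eye movement, keeping even the fastest guesses. Looks within 45° of the rewarded location are correct, those within 45° of the light are errors, and the rest are reported separately. She should then plot correct / (correct + errors) against that interval in sliding 40 ms bins for each animal.

Only errors on the final flat stretch are candidates for forgetting. If a curve never flattens, the first thing to try is allowing later responses and sampling beyond 300 ms. I recommend relating rank to the height of that stretch, and keeping her simple percentage only if nearly all looks fall there.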